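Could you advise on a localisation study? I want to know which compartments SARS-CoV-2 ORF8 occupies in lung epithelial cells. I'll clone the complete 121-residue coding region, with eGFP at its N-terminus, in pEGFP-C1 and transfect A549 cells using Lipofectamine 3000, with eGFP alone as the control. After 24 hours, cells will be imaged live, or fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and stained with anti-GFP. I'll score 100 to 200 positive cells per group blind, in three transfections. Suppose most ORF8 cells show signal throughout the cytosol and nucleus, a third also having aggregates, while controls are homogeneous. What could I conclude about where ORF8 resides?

Let's draw the protein as it leaves the ribosome. Roughly the first 15 residues of ORF8 form a signal peptide that directs it into the endoplasmic reticulum, where it folds and forms disulfide bonds. In pEGFP-C1, we put about 240 residues of eGFP ahead of that signal. It is now internal and likely to be recognised poorly, leaving the fusion in the cytosol.

Would that be enough to explain our images? A fusion of roughly 41 kDa can diffuse into the nucleus, and ORF8 stranded in the reducing cytosol could readily misfold and aggregate. Successful targeting would instead give us a reticular pattern with dark nuclei. Homogeneous eGFP controls cannot exclude this problem, and live imaging and anti-GFP staining both follow the same misdirected fusion.

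We can therefore conclude only that this construct is cytosolic and nuclear and sometimes aggregates. It most likely misrepresents native ORF8, which we expect in the ER lumen and secretory pathway, with some secreted. We should put a small tag at the C-terminus or just after the signal cleavage site, confirm with untagged ORF8 and a validated antibody, co-stain for ER and Golgi markers, and check the medium for secreted protein.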